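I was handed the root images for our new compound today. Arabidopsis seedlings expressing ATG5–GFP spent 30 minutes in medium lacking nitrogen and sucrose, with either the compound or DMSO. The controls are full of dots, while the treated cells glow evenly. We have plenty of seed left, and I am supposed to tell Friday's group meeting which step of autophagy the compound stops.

A dot shows only where enough molecules cluster to outshine the background. ATG5 scattered over tiny, stalled membranes would look just like free ATG5, so saying "recruitment" could put the block too early.

I need to measure membrane association and lipidation separately. I'll repeat the exact treatment, add fed seedlings, and grind the roots in cold, detergent-free sucrose buffer. After clearing debris and saving some lysate, I'll pellet membranes at 137,000 × g for 20 minutes.

I'll blot lysate, supernatant and pellet for ATG12–ATG5 and ATG18, checking separation with PIP2;7 and soluble UGPase. My measure is the treated pellet's target/PIP2;7 ratio divided by the DMSO pellet's. ATG8–PE needs a 13% gel with 6 M urea and an atg5 null lane to identify it.

If the early proteins leave the pellet while totals hold, I can argue for impaired recruitment or retention. If they stay or rise while ATG8–PE falls, the block probably follows binding, at or before lipidation. If everything persists, I'll suspect assembly, although pelleting doesn't prove phagophore localization. Until then, my slide will say, "The compound prevents detectable puncta."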